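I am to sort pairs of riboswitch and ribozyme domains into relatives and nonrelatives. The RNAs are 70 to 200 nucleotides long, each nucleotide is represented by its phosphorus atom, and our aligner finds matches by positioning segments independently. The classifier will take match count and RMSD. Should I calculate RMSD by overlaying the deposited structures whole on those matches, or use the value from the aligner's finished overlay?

The second number is measured after the program has rearranged one object to resemble the other. Any fit with that much liberty helps wrong candidates as well as right ones. If unrelated objects are built from similar parts, what distinguishes them is how the parts are assembled, and moving each part erases that evidence.

My parts are mostly short helices, and one A-form helix looks much like another. Two unrelated RNAs could therefore finish with a small RMSD, and I would call them relatives. In protein domains this does happen: RMSD after bending separates homologs from decoys less well than rigid RMSD, even when bends are penalized. For RNA it is only my suspicion, and real relatives that swing about a junction could suffer under rigid scoring.

I'll start with the first option, letting the flexible aligner choose the matches but discarding its segment movements. For each pair I'll read the N matched phosphorus positions from the original files, centre both sets, fit one rotation, and calculate RMSD with no outliers removed. The score will be RMSD − mN, with m and the cutoff trained to retain 90% of relatives.

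To settle the choice, I'll train the bent version separately and compare the two on held-out RNA families at equal sensitivity. If my suspicion is right, the single rigid fit should reject more unrelated pairs.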